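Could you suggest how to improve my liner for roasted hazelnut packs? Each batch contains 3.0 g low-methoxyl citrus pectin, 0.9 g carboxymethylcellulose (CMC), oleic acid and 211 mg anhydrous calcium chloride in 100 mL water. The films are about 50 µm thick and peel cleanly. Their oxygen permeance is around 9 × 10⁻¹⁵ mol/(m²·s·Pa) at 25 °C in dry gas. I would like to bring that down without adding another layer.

Keep your calcium dose, but deliver it as calcium propionate. Calcium links pectin through ionized carboxyl groups, whose fraction is roughly 1/(1 + 10^(pKa − pH)). Calcium chloride takes a blend like yours down to pectin's pKa of about 3.5, where only half are ionized. Weakly basic propionate brings it near 4.8, where about 95% are. That probably explains why it gives a better oxygen barrier at similar strength.

1. Weigh 354 mg anhydrous calcium propionate to match your 1.9 mmol of calcium. Calcium acetate monohydrate, at 334 mg, also works, although propionate has the advantage of inhibiting mold. Avoid raising the dose, which can crack the liner.
2. Dissolve the pectin in 50 mL water at 80 °C and add your oleic acid. Dissolve the CMC in 25 mL at 70 °C, then combine the two at 75 °C.
3. Dissolve the salt in the remaining 25 mL and add it gradually while stirring hard. Continue stirring for 30 minutes at 75 °C.
4. Cool to room temperature and measure the pH. You want about 4.4–5.0. A value near 3.5 means much of the pectin is still protonated.
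5. Expect a mixture up to twice as viscous as before. If it pours badly, spread it with a blade gap of about 1.2 mm. Dry for 18 hours at 40 °C.
6. Make your chloride recipe alongside it and test replicates of each at the humidity the packs will meet. Compare permeance multiplied by thickness, so that a thicker film cannot pass for a better material.

That control matters because laboratories have had mixed results with this substitution. Expect less than a sixfold gain from the salt alone. The supporting evidence concerns dry films containing oleic acid, so moisture or glycerol could change the benefit. Your liner will also remain a poor water vapor barrier.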